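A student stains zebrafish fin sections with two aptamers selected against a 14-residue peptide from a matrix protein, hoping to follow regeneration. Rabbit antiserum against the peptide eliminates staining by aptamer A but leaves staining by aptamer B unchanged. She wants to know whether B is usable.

Does this show that B binds something else?

No. The peptide can contain two epitopes, and the antiserum may cover only A's.

How can she test that?

She should immobilise the antibodies on protein A beads, incubate with or without peptide, wash, add each aptamer, wash again, and quantify bound DNA by real-time PCR. Peptide-dependent recovery of B alone supports separate epitopes.

What checks the fin signal?

She should stain with B premixed with a 50-fold molar excess of recombinant target. Its signal should fall, while an unrelated aptamer's should persist.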